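It would be easy to assume that an oligodendrocyte recorded months after labeling, with mature-looking currents and markers, must be making myelin. My reading says otherwise. Younger cells already share those traits, and choosing cells by GCaMP3 fluorescence, which fades as they mature, probably favors the young ones.

I've also been reading about yeast-infected mouse tongue. An antibody that clears macrophages elsewhere instead removes a set of dendritic cells there, for unknown reasons. They carry the macrophage marker CD64, so the wrong cell can get the credit. What links the two is a badge of identity worn by more than one population.

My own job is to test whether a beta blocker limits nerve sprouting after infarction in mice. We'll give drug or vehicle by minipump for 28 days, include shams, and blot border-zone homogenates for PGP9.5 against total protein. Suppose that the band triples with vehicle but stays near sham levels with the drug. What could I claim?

I'd be letting one badge identify the source as well, and every other wearer would be entered under "nerve". PGP9.5 is my CD64, and cardiomyocytes are my dendritic cells or young oligodendrocytes. Those examples can't tell me the direction, but myocytes are known to account for the rise after infarction. I would overstate sprouting, and a drug that merely damped their response would seem to act on nerves.

PGP9.5 is UCHL1, and something like three-quarters of it comes from myocytes even in healthy mouse myocardium, although that figure rests on little evidence. The blot can't measure innervation, so I could claim only that the drug lowers total myocardial UCHL1.

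Unlike a recorded cell, a lysate can't be inspected afterward, so I'll keep sections first. I'll co-stain PGP9.5, cardiac troponin T and tyrosine hydroxylase, and calculate fiber area outside myocytes per myocardial area in matched border regions. I'll measure myocyte size too, in case the drug changes hypertrophy.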